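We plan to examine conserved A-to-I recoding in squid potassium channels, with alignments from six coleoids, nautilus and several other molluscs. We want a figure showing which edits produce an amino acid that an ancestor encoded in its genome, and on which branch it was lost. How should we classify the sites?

Dividing sites by their past causes trouble when the division is taken to show present benefit. Adaptive and compensatory editing both predict restoration, so separating them means bounding how many sites would prefer G if editability were useless, then counting replacements. Labs disagree on coleoid replacement rates, and any such claim needs checking across species sets and ancestral editing rules.

Your figure asks only what ancestors encoded, however, and earlier tolerance of G is just what ancestry can show. Use ordinary ancestral reconstruction. Infer the amino acid at each node by maximum likelihood, call an edit restorative when its product matches an earlier state, and mark the branch where that state disappeared, with the usual support values.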